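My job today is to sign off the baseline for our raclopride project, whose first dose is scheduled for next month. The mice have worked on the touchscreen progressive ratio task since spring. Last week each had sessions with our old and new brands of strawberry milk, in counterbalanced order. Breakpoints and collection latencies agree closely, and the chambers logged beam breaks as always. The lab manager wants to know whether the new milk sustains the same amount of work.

Is there any reason to distrust steady performance here? There would be if these mice had received a dopamine antagonist and I were using their scores to declare it inactive or free of motor effects. Heavily practised responses, including trips to the magazine, can persist under weak blockade while spontaneous movement declines. I would then need beam rates before saying anything about locomotion.

But dosing doesn't begin until next month. Only the milk changed last week, so there was no blockade for training to conceal. The question is how much work the reward supports, and breakpoint addresses that directly.

I'll do the normal paired analysis. For each mouse, I'll average breakpoint under each brand and subtract old from new. Then I'll calculate the mean difference and its confidence interval, and check that the interval lies within our usual tolerance for baseline drift. Collection latency gets the same treatment as a supporting measure. If both pass, I'll approve the new milk and tell the manager to order enough for the whole project.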